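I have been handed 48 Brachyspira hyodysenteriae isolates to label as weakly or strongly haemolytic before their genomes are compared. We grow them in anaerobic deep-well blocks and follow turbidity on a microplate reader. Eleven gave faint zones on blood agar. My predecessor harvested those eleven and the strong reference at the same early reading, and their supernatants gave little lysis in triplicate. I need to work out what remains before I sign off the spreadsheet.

All those triplicates describe one point in growth. Some strains become strongly haemolytic only in denser culture, and they can look faint on agar too, so neither the repeats nor the plates settle this. For now, my eleven are unresolved. What I need most is a later harvest.

The working densities are OD600 0.25 and 0.55, within about 0.05, but readings in wells depend on path length. I will run pilot growth curves to choose early and later points on our reader. At each, I will harvest independent cultures of the candidates, the strong reference and a known weak control.

Supernatants go onto washed sheep erythrocytes beside sterile broth and detergent controls. From the absorbances, percentage lysis is 100 × (sample − broth)/(detergent − broth). If lysis saturates, I will dilute the supernatants equally. I will compare each isolate with the reference separately at each density, correct for multiple comparisons and judge the gaps against the spread of my controls.

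Only an isolate clearly below the reference both times gets called weak. One that catches up is strong in capacity, flagged as density dependent. Nobody knows how common that is, and 0.55 is not a validated threshold, so I will sample later if activity is still climbing.

Which should go first? I will check the core-genome tree and start with any outside the main weak subclade, alongside one member of it. The tree cannot change a label, because that would make the genome comparison circular.

This is worth the effort because one false weak carrying strong-type variants could erase a marker if we demand perfect separation. I will ask for the analysis to be repeated without flagged isolates, and note that variants shared by one weak lineage may just mark ancestry. My labels will not establish which isolates cause disease.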